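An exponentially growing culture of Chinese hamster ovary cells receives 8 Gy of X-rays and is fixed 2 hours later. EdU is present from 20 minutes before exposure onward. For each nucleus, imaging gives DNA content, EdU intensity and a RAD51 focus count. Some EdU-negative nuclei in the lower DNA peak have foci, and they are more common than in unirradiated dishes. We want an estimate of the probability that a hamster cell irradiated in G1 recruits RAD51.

Start with how a nucleus reaches the G1 gate. Let N cells be irradiated in G1 and stay there, each RAD51-positive with probability p. Let M cells be irradiated in G2 or mitosis and divide before fixation, each daughter positive with probability q. The G2 checkpoint does not guarantee that M is zero.

Those daughters have G1 DNA content, and their mothers finished replication before EdU arrived. They pass the gate, so the measured fraction is

f = (Np + 2Mq) / (N + 2M).

Even when p is zero, f can be positive. Sham subtraction leaves the extra term because that damage is radiation-induced, and repeats reproduce it. To obtain p, we must make M zero experimentally.

1. Titrate nocodazole, starting around 50 ng/mL, to the lowest concentration at which unirradiated cultures accumulate mitoses without anaphases or telophases.
2. Prepare sham and irradiated dishes, each with drug or vehicle. Treat from 1 hour before exposure until fixation 2 hours afterward, including any fresh medium.
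3. Supply EdU throughout. Reject labeled cells, mitotic cells and 4N cells, which may have slipped out of arrest.
4. Score about 200 G1 nuclei per condition in each of three experiments. Record f and, for crowded foci, total focus area times mean focus intensity per nucleus.
5. Calculate Δ = f(irradiated) − f(sham) separately for drug and vehicle.
6. Confirm that irradiated S/G2 cells still form RAD51 foci in nocodazole, since the argument assumes that recruitment is intact. Stain for RPA to look for resected DNA in G1.

The nocodazole Δ estimates the induced part of p. If only vehicle shows a response, division probably supplied it. Similar responses support G1 recruitment, though not completed recombination, and a partial reduction suggests both sources.

Evidence for this carry-over is indirect and comes from one human fibroblast line, so your own comparison must establish its importance in hamster cells.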